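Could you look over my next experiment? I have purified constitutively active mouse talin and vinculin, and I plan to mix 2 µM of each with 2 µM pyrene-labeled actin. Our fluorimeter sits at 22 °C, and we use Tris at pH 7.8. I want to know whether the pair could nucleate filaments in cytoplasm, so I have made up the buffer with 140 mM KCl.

Change temperature and pH along with the salt, or you risk a false negative. Salt screens electrostatic binding and can erase this pair's nucleation in cool, alkaline buffer, whereas warmth and neutral pH favor assembly.

Start with 100 mM KCl at 37 °C and pH 7.0, adjusting the pH warm. Divide the maximum slope with the complex by that of actin alone in the same conditions. Also run both in 25 mM KCl at 20 °C and pH 7.8 to verify that your proteins work. Approach 140 mM only after a positive warm result, since activity above 100 mM is unestablished.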